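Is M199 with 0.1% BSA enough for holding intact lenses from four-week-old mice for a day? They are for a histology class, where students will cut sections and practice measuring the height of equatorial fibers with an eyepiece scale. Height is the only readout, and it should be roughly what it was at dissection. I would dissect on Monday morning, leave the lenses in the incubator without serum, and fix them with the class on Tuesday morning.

Yes, that medium is enough. Fibers keep roughly their existing height for a day in it, and that is all your class requires.

Plain serum-free medium becomes a problem when someone wants to study the shape of the fiber bases or their actin. Over 24 hours, the equatorial fibers of young mouse lenses lose their hexagonal bases and form extra protrusions. For that work you would add 1 ng/mL FGF2, which also supports continued elongation. Your students won't be scoring basal outlines, protrusions or new growth, so the supplement offers nothing they need.

Dissect gently, set aside any lenses with torn capsules, and put the rest in warm, equilibrated medium at 37 °C with the usual CO2 supply. Fix them all together the next morning. Have the students use sections through the center of the lens and measure at a consistent position relative to the fulcrum, since oblique cuts and mismatched positions change the apparent height. Go ahead on Monday with the M199 and BSA you already have.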